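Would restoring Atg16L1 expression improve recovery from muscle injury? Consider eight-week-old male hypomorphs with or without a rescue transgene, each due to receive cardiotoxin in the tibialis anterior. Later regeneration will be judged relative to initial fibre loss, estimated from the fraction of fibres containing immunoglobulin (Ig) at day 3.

Count normal-looking Ig-positive fibres outside the lesion (L) apart from damaged fibres within it (N). Ig entry records permeability, so the positive count equals N + L. Wild-types lack L, whereas in hypomorphs it is large, at least by eye. Both classes have displaced dystrophin, but the outer region is Ig-free with sarcolemmal dystrophin by day 6, indirectly suggesting survival. Reducing L alone could therefore mimic preventing death.

Compare each group's day-6 region with matching uninjured mutants. Take fibre loss as N if it is intact, and N + L if it has been replaced.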